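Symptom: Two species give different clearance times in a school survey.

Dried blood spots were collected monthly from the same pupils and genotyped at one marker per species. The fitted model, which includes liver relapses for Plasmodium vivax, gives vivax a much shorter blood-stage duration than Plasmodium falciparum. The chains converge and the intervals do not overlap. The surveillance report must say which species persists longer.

Likely cause: The model may be dividing long vivax infections into short, same-genotype relapses. This understates both duration and time to relapse, and good convergence offers no protection.

Action: For each species, simulate the survey over a range of detectabilities and durations, reaching several times the fitted mean. Vary vivax relapse rates too. Refit without changing priors, since the bias depends on your setup. If long vivax infections come back short, label that estimate a probable lower bound and leave the species unranked. Vivax could last as long as falciparum, or longer.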